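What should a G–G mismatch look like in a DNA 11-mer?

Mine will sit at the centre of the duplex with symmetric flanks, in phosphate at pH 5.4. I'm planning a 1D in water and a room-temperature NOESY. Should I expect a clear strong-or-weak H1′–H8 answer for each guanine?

Be prepared for broad aromatic and NOESY peaks and two upfield iminos, probably from a Hoogsteen pair switching orientations. A weak, broadened NOE doesn't establish anti, and a visible imino needn't be bonded.

If you see broadening, vary the temperature well below melting and run a short-mixing NOESY where H8 is sharpest. An NOE clearly above the Watson–Crick guanines' means some syn. If it stays broad, try N1-methylguanosine on one side and look for a downfield C8. The methyl could force syn, so confirm that the other iminos barely change before adopting that geometry.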